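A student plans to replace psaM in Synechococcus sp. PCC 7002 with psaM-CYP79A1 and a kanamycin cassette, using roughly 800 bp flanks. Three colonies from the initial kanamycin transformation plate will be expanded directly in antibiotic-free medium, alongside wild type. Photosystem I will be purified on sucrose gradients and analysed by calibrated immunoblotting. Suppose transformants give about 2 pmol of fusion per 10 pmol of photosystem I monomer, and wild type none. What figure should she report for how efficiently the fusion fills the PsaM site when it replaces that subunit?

Let's start with what the blot counts: fusion protein per photosystem I, averaged over the preparation. Two divided by ten gives 20%, and the blank wild type supports the band's identity. But what occupies the other 80% of sites? They could be empty, hold a clipped fusion, or contain ordinary PsaM, and a fusion blot need not distinguish these.

Could native PsaM still be there? PCC 7002 carries several chromosome copies per cell, and recombination initially changes only some. That is enough for kanamycin resistance, so colonies from the first plate are commonly mixed. We then grow them without antibiotic, allowing wild-type copies to persist or take over, especially if the fusion is costly. Those copies supply native PsaM, which competes for the site, while descendants that lose the insert contribute photosystem I with no fusion at all.

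Is that large enough to matter? If only a fifth of our complexes came from cells retaining the construct, perfect incorporation in those cells would give exactly this result. So would poor incorporation in a fully replaced strain. Incomplete segregation is likely here and could explain much of the shortfall.

We therefore cannot report a replacement efficiency yet. She has about 0.2 fusion per monomer in cultures of unverified genotype. She should restreak repeatedly on kanamycin, confirm loss of the wild-type allele by PCR across the locus, grow under selection and recheck at harvest. Repeating the blot, ideally confirming that native PsaM is absent, will then give the occupancy she wants, which may be considerably higher.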